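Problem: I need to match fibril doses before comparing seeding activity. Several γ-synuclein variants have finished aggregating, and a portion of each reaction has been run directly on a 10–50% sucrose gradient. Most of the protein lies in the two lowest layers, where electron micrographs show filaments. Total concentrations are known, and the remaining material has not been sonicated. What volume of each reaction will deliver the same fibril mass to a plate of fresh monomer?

Do not calculate doses from the lowest layers. Dense oligomers can settle there alongside fibrils, and micrographs cannot apportion the mass. An oligomer-rich variant would deliver too little fibril and could look like a poor seeder. These oligomers stay suspended during a short spin in plain buffer, so begin there.

Resuspend each reaction, save an aliquot, and centrifuge a known volume without sucrose at 100,000g for 30 minutes. Measure s, the supernatant concentration divided by the unspun concentration, by HPLC or densitometry. The volume you need is the desired fibril mass divided by [total concentration × (1 − s)].

To learn what accompanies that dose, immediately run the supernatant through 10–50% sucrose at 113,000g for 4 hours. If m is the volume-corrected share of recovered protein running with a fresh monomer control, monomer makes up s × m of the reaction and oligomer s × (1 − m).

Check by microscopy that the pellet is fibrillar, and lengthen the first spin if short fibrils escape it. Measure every variant, since close relatives can differ.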